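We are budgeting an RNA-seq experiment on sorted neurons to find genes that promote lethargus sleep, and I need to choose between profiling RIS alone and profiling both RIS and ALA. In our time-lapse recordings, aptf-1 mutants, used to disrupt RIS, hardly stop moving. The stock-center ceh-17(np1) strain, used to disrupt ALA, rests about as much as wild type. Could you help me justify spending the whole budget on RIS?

Keep ALA in the budget for now. Your reason for dropping it rests on a stock that also carries fln-2(ot611). That allele or another background variant conceals a loss of quiescence that appears after outcrossing. Ablating ALA also reduces lethargus quiescence, so you risk discarding a relevant neuron. Settle this before ordering libraries.

1. Genotype fln-2 by allele-specific PCR or sequencing in both mutants, the control and your crossing males.

2. Backcross ceh-17 to verified wild type and recover np1 homozygotes lacking ot611. This step matters most, since extra recordings of the stock cannot remove its bias.

3. Film wild type, stock and outcrossed worms under matched conditions, at one frame every two seconds.

4. Subtract successive images, scoring changes under 1% of body size as quiescence. Treat quiescent runs over six seconds as sleep and everything else as motion. Validate this with paralyzed worms and awake larvae, because confinement can itself cause sleep.

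5. Compute the proportion of quiescent frames per ten minutes, along with lethargus length, bout durations and transition counts. Check activity outside lethargus for motor defects. Expect the outcrossed mutant to have shorter sleep bouts and longer motion bouts, with lethargus length unchanged.

6. Plot each sleep bout against the motion bout before it, and test the interaction of genotype and motion duration in a mixed model grouped by animal. Start now with your existing data. Wild type compensates for long activity with longer sleep, and this is impaired in both ceh-17 backgrounds.

7. Confirm any deficit by rescue or a second allele, and manipulate ALA specifically, since ceh-17 is also expressed in SIA.

If those checks support ALA, profile both neurons. If verified strains and ALA manipulation show no defect, RIS alone is defensible. Proving that fln-2 is the suppressor would require reintroducing it alone, but your budget decision need not wait for that.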